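A band on an immunoblot can announce two phosphates where there is only one. An antibody sold against doubly phosphorylated myosin light chain also detects a mutant phosphorylated only at the first site. It probably depends mainly on that phosphate, which seldom occurs alone in ordinary samples, so routine validation makes it look specific.

We remind users of our facility that any identifier has been proved exclusive only against the alternatives present when it was tested.

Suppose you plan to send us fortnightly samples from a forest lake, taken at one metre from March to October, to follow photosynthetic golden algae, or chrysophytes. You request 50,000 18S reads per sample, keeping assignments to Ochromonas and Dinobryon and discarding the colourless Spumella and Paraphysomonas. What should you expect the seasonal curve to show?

The genus assignment is your antibody, and the described species are the samples on which it was validated. An undescribed colourless relative would pass as the mutant does, although through sequence resemblance instead of binding. Your curve could then run high, or show an algal peak when bacterial grazers are multiplying.

For your lake this is a suspicion. It draws support from limited evidence in freshwater cryptophytes, where abundant cells without chloroplasts apparently remain under photosynthetic names after the known heterotrophs, CRY1 and Goniomonas, are removed.

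Please therefore fix cells with every DNA sample, filter them within 24 hours and freeze the filters. Label them with a validated fluorescent chrysophyte probe, confirm that known phototrophs keep their chlorophyll fluorescence, and score each labelled cell for a chloroplast. Build the photosynthetic curve from those counts, and plot colourless cells and reads separately to see which population each read peak follows.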